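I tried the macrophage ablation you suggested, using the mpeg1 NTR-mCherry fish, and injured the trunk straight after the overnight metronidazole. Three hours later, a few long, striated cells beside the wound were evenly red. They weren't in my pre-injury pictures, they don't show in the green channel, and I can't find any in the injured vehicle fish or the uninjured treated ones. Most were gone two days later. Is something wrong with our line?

Your line is probably fine. Those sound like injured muscle fibres that took up mCherry released by the dying macrophages, then resealed. That would explain why you need both ablation and injury, and three hours is very fast for new expression. Autofluorescence would usually show in green too, and the fading fits protein turnover or clearance of the fibres. The evidence is indirect, so describe it as probable uptake.

1. To check, inject green fluorescent dextran into the circulation before wounding. The red fibres should also take it up, showing that they were leaky.
2. To reduce it, compare injuries at 0, 24 and 48 hours after washout, checking that macrophages remain depleted.
3. If it persists undiminished, stain for mCherry RNA, which should be absent from fibres that merely absorbed protein.

Meanwhile, exclude these fibres from macrophage counts and avoid using total red intensity.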